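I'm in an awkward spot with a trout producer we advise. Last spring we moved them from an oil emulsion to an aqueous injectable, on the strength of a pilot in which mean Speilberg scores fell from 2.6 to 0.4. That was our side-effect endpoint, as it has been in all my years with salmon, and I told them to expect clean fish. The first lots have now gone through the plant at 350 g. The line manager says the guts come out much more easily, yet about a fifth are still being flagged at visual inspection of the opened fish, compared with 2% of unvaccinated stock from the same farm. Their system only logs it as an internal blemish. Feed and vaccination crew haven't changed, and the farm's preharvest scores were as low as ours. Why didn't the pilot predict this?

Most likely the plant is flagging pigment, which the pilot didn't measure. Speilberg scores are driven mainly by adhesions, and the easier gutting shows that you predicted that improvement correctly. The scale was built for salmon and only counts pigment at grades 5 and 6, but trout develop it without adhesions, so a fish can score 0 or 1 while carrying an obvious spot. With 20% flagged against 2%, vaccination is still the probable source.

The candidates, likeliest first, are these:

- Melanin on the belly lining or fat, especially beneath the injection site, can follow even plain bacterin. It may fade, but portion trout have much less time than salmon for reactions to settle. If confirmed, this would call for a different formulation, or earlier vaccination if the label allows.
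- Pale nodules or discoloured fat would suggest granulomas around antigen or adjuvant. Ask the manufacturer what is in the product, since aqueous vaccines can still contain aluminium salts or polymers, and compare an alternative.
- A single mark at the needle site suggests injection into the body wall or contamination, though injection alone can leave a small spot. Check needle length against fish size and how often needles are changed, even with the same crew.

The quickest way to tell is to stand at the line and collect about 30 flagged and 30 passed fish, plus some unvaccinated ones, keeping their viscera. Have the inspector point to each blemish, photograph it, and score adhesions, pigment, nodules and residue separately from 0 (none) to 3 (extensive), noting any fluid. Fix a few typical lesions in buffered formalin for histology. Equally low Speilberg scores in flagged and passed fish would confirm the gap in the endpoint. Any pilot photographs are worth another look too.

For the next trial, make the percentage flagged by blinded plant inspectors at harvest your main side-effect endpoint, with about 100 fish per group. Keep the pigment score, and include uninjected and buffer-injected controls to separate the injection's effect from the vaccine's. If every injectable leaves marks, consider immersion vaccination where it protects adequately.

I would tell the producer that the switch reduced adhesions as intended, but that "clean fish" went beyond what the pilot measured, and then agree a photographic standard with them.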